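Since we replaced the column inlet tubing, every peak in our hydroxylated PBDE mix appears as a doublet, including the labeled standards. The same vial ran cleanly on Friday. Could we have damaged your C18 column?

Probably not. Doublets on every peak straight after a tubing change usually mean a gap at the connection.

- Stop the flow and remake both ends, holding the tubing fully seated as you tighten. Use fresh ferrules, since swaged steel ones keep their original depth.
- Check that the ends are square and the bore matches the old tubing, typically about 0.12 mm for a 2.1 mm column, then reinject Friday's vial.
- If the doublets remain, remove any guard and retry, then try a known good column. Splitting on both columns points back to the plumbing or injector.

If only the original column splits peaks, debris may be blocking its inlet frit. Backflush it to waste at low flow if the manufacturer allows, and consider replacement only if that fails.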